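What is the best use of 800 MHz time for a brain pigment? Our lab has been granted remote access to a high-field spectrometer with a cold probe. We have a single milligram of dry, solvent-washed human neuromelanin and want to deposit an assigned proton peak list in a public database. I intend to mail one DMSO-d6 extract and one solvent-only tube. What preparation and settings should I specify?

Neuromelanin barely dissolves, giving around 50 µg per milligram, so traces loosely held on the solid can rival it in the first extract. A stronger magnet boosts both alike, and your solvent-only tube contains neither. Send a series of extracts from the same pellet.

1. Cover the pigment with 0.7 mL of DMSO-d6 and stir very slowly for 48 hours. You don't need sonication, whose effect on it is untested.
2. Spin it down and draw off just the clear liquid.
3. Repeat on that pellet with new solvent two or three times. This matters more than any instrument setting.
4. Request identical WATERGATE spectra with 1.5 Hz line broadening. It takes about 8,000 scans at 400 MHz. You should need fewer, so judge by signal-to-noise at 5.1 ppm.
5. Stack the spectra. Look for dolichol enduring at 1.6, 2.0 and 5.1 ppm. Strike out peaks that disappear, which should include the tempting aromatic at 7.2 ppm and likely protein material at 3.7, 4.6 and 5.5 ppm.
6. Ask for DOSY with water suppression, initially using 200 ms for diffusion and 2 ms gradients at 32 strengths. Be wary of anything faster than the 5.1 ppm line. Contaminants may turn up at 6.5, 8.2 and 8.5 ppm.
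7. Add COSY and HSQC to connect 5.1 ppm with 2.0 ppm protons and a carbon around 125 ppm. Lines at 0.85 and 1.2 ppm won't connect to dolichol, because they come from other, saturated chains.
8. Convert the diffusion coefficient D to size using r = kT/(6πηD), then M = (4/3)πr³ρN, with Boltzmann's constant k, Avogadro's number N and T in kelvin. Use η = 0.0022 Pa·s at 25 °C and assume ρ = 1,000 kg/m³. This treats molecules as spheres and should give about 1.4–52 kDa.

State in your deposit that the peaks mostly represent lipids and give no measure of melanin content. Surviving extraction only hints at covalent linkage, and free dolichol (1.3 kDa) diffuses like the smallest components.

If enough solid remains, request high-resolution magic-angle spinning too. Expect similar connectivity with more dolichol and less saturated lipid, although this and the solubility figure rest on a single brain region.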